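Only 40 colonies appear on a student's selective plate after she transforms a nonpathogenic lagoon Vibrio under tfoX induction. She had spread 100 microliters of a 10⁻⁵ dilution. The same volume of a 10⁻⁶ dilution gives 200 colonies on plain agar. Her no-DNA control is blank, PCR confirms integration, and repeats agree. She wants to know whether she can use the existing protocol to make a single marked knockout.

**1. When does tfoX induction understate a host's potential?**

It does so when the second competence regulator, QstR, is limiting. Transformants are then rare per viable cell, and co-expressing tfoX and qstR deserves a try before nuclease deletion.

**2. Does that describe this culture?**

No. Her selective plate was heavily diluted. The frequency is (40 × 10⁵)/(200 × 10⁶), or 2%, which marks a strong transformer with little to gain from extra QstR.

**3. What should she do next?**

She should make the knockout with her current plasmid and protocol, then verify it as usual.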